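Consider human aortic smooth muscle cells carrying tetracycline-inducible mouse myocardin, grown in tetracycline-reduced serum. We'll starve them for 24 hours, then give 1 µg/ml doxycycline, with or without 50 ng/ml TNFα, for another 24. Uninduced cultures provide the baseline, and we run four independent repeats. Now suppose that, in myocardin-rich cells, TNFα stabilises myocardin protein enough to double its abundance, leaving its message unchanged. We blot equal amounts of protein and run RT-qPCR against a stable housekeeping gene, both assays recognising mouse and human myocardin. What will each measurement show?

Your cells enter treatment quiescent, with their own human myocardin and little transgene expression. Once doxycycline arrives, mouse message rises within hours and protein follows. TNFα starts signalling within minutes, so the cells meet it before they are myocardin-rich, and it could initially lower endogenous myocardin. However, a well-induced transgene should soon dominate the total, and TNFα remains present while the protein accumulates. That early interval is unlikely to matter much at 24 hours, particularly as you are supposing that the doubling is achieved.

The cells also experience doxycycline as a drug, and it can affect mitochondrial translation and metalloproteinases. At 1 µg/ml for a day, those effects should be modest beside transgene induction. Both induced groups receive the same dose, so it would have to alter the TNFα response substantially to mislead you, and nothing here suggests that it would.

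At harvest, both assays count mouse and human myocardin together, so neither misses the induced pool. Myocardin is a tiny fraction of cell protein, which means equal loading will not normalise its increase away.

RT-qPCR should therefore show myocardin message well above the uninduced baseline, and about equally so with and without TNFα, giving a ratio near one between the induced groups. The blot should show a stronger band with doxycycline than at baseline, and about twice that induced signal with doxycycline plus TNFα, provided detection is in its linear range. That pattern is what stabilisation predicts, although demonstrating the mechanism, as opposed to increased translation, would take a protein decay measurement.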